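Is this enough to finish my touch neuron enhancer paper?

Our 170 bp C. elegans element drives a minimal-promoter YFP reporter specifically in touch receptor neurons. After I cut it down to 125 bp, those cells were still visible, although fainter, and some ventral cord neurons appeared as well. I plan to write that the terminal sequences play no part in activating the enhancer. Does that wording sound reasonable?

Most people would trim and conclude just that, but a core that glows alone can be silent between mutated flanks. Deletion changes spacing and junctions, and your ventral cord signal suggests that the short piece is regulated differently. Within the 170 bp element, replace each end, then both, keeping the length constant, and compare with matching deletions. Score touch cells and other neurons separately. Verify any silence with a second replacement and several marker-positive lines beside the intact reporter. Until then, say only that the isolated core gives weaker, broader expression.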